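Dear colleague,

When oral cells release no more inflammatory signal with a product extract than with blank artificial saliva, it is easy to call the product harmless. But the saliva alone can drive that signal up strongly in cell monolayers, for reasons nobody has established, and may mask the product.

Likewise, injecting rats with vancomycin is supposed to leave gut bacteria alone, providing a comparison for oral dosing. Yet bacteria-related metabolites fall by both routes, possibly because bile carries drug into the gut. Each comparison loses part of its answer to an active control.

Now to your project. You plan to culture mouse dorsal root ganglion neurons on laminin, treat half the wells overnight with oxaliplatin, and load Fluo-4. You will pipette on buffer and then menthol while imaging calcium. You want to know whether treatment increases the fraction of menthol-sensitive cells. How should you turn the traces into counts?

You will be tempted to let the blank define noise, but whatever a blank really evokes gets discounted from the test. Buffer stands where the saliva and injection stood. In human stem-cell-derived nociceptors, oxaliplatin can make its addition an effective mechanical stimulus, inflating cutoffs and hiding agonist responders. I only suspect this in your mouse cells, but it could make sensitization look like no change.

Plot buffer amplitudes by treatment, looking for a tail of large responses in treated wells. Before comparing menthol counts, set a ceiling above pooled untreated buffer noise and below unmistakable responses, provided the two separate well. Use each well's buffer mean plus three standard deviations as its cutoff, never allowing it above the ceiling, and keep a separate count of cells whose buffer response exceeds the ceiling.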